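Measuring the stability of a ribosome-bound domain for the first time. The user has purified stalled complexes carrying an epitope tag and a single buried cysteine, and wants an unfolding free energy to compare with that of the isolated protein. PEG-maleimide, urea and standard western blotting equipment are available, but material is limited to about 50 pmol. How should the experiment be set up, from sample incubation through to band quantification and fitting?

I'd use a short PEG-maleimide pulse across a urea series, treating the isolated protein identically.

1. Budget 0.5 pmol per 10 µL reaction. Three twelve-point curves use 18 pmol, leaving plenty for pilots.
2. Use HEPES at pH 7.2, 100 mM potassium acetate and 12 mM magnesium acetate, without thiols.
3. Equilibrate in fresh 0 to 3.5 M urea for two hours at 25 °C, checking one point for longer. Ribosomes can dissociate above about 3 M, so fit those points only if pelleting confirms attachment.
4. Pulse with fresh 1 mM 5 kDa PEG-maleimide for about 30 seconds, then quench with 50 mM DTT. Include cysteine-free and unfolded mutant controls.
5. Digest with RNase A, run a Bis-Tris gel and blot for the tag, ideally with a fluorescent secondary. Digestion keeps the bands level, as intact peptidyl-tRNA can run faster after incubation at intermediate urea concentrations.
6. Calculate PEGylated signal over total signal per lane, using unsaturated, background-subtracted bands. PEGylated protein can transfer poorly, so check that totals stay constant.
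7. Fit a two-state model. The unfolding free energy is the m-value times the midpoint. If the transition is incomplete, fix m at the isolated protein's value, assuming it is unchanged on the ribosome.

Test a threefold longer pulse first. If the midpoint drops, the domain is unfolding during labelling, so measure time courses instead. Provided refolding outpaces labelling, the rate relative to the unfolded mutant gives the fraction unfolded. This also works for domains too stable to unfold by 3.5 M.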